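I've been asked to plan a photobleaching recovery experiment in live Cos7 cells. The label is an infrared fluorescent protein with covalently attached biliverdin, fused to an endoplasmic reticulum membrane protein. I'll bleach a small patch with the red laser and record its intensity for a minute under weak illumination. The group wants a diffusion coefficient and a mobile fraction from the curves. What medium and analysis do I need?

I should use ordinary imaging medium and treat the bleaching as permanent. A fluorescent protein with a heme-derived pigment does remind me of UnaG, so I'll think through whether the resemblance matters.

UnaG holds bilirubin noncovalently. It goes dark mainly when that pigment is photo-oxidized, then lights up again by binding a fresh one. That is why, for UnaG localization imaging, I would supply bilirubin along with glucose oxidase and catalase, keeping the blinking while prolonging the bright state.

My label's biliverdin is covalently attached, though, and that kind of ligand-driven switching has not been seen in this sort of protein. I have no reason to add bilirubin, borrow the scavenging medium, or put a pigment-rebinding term in the fit.

I'll collect prebleach frames, subtract background, correct for fading during acquisition with an unbleached reference, and normalize to the starting intensity. Then I'll fit the usual diffusion model and take the mobile fraction from the plateau, reading the recovery as unbleached molecules moving into the patch.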